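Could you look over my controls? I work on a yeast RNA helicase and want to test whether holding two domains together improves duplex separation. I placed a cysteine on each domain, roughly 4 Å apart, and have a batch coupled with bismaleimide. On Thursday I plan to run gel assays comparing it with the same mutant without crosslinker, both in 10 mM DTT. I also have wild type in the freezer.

Titrate fresh DTT against all three proteins before choosing your control, using 0, 10, 25, 50, 100 and 150 mM. Expect the untreated mutant to act locked already, because such close cysteines can form a disulfide that may withstand 10 mM DTT and hide the improvement. Bismaleimide links resist DTT, so look for activity that only the untreated mutant loses. Run Thursday's comparison at the lowest concentration where untreated activity divided by crosslinked activity bottoms out. That could be above 50 mM, although the evidence covers just one helicase, so let your own curve decide.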